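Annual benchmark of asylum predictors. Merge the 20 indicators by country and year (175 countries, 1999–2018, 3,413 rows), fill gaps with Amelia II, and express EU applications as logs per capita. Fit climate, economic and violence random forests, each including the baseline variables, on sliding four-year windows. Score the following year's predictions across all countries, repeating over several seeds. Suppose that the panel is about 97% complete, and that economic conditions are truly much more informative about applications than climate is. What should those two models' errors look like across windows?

The economic model should have lower error than the climate model in most or all windows, and clearly lower error on average. The two curves should tend to rise and fall together, with both worsening in years when applications shift abruptly.

Both forests share the baseline variables, train on roughly 680 country-years per window and predict the same countries. Their difference therefore mainly reflects what the thematic indicators add. The gap will be narrower if the baseline already captures much of the economic variation, while changing seeds should move the errors only slightly.

Imputing before splitting could let later years inform some training values. However, only about 3% of the panel is filled in, and both models use the same completed data. Those few values would have to favour climate very strongly to overturn a large economic advantage in the observed 97%, which is implausible. The economic curve should sit consistently below the climate curve, with at most an occasional near tie or crossing in an unusual year.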